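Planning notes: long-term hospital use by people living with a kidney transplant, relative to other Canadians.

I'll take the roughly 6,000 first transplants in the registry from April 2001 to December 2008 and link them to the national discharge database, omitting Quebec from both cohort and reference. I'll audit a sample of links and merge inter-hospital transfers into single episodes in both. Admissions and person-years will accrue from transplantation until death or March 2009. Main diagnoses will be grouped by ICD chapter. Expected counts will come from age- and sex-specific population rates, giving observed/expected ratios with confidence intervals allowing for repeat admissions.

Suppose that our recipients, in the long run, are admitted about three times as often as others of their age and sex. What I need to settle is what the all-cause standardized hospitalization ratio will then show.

The ratio averages over all the time counted, so it will equal the long-run figure only if that time is representative of long-run life with a transplant. Here the clock starts at transplantation. The following months bring frequent admissions for surgical complications, rejection, graft dysfunction and infection under heavy immunosuppression. The transplant stay itself may also be counted, since it begins around day zero and is discharged within follow-up.

A rough calculation shows the scale. Entry from 2001 to 2008, with closure in March 2009, gives a little under four years per person, or about 22,000 person-years. At an assumed population rate of 0.09 admissions per year, about 2,000 admissions are expected, and a threefold rate gives 6,000. An early excess of just half to one admission per recipient adds 3,000 to 6,000, raising the ratio to about 4.5 to 6. Counting every transplant stay adds another 6,000, or about three more units. Follow-up is too short to dilute either contribution, and auditing links, merging transfers and widening confidence intervals will not remove them because these are real admissions.

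A smaller issue is that follow-up continues after graft failure, so some admissions will belong to people back on dialysis. This also raises the ratio relative to life with a functioning graft, but affects a minority of the person-time.

The all-cause ratio will therefore probably be well above three, roughly 4 to 6 without the transplant stay and 7 to 9 with it. To estimate long-term use, exclude the index episode and start both admissions and person-years at one year after transplantation, reporting the first year separately. Ratios by subsequent year will show whether the rate has settled near three. If the target is people with a functioning transplant, also censor at graft failure.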